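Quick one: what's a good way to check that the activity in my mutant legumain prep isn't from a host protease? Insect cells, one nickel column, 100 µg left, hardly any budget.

The best check is to make the same construct with the catalytic cysteine changed to alanine or serine (Cys189 in human legumain) and purify it identically. Any activity in that prep comes from the host. If a new expression is out of reach, start with an inhibitor panel, which should use under 10 µg.

Activate as usual, then preincubate aliquots for 20 to 30 minutes with vehicle, 10 µM E-64, or E-64 plus 1 mM PMSF, 1 µM pepstatin and 5 mM EDTA. Assay with about 50 µM Z-Ala-Ala-Asn-AMC at pH 5.5 with fresh DTT, alongside wild type if you have it. Legumain should largely survive all of these. Loss with E-64 points to a host cathepsin or, if you used baculovirus, the viral cathepsin V-CATH.

Resistant, asparagine-specific activity means a legumain, but inhibitors won't distinguish yours from an insect one. For that, put a culture expressing an unrelated His-tagged protein through the same purification and activation, and assay matching fractions. A colleague's spare material makes this nearly free. It matters most if your mutant is only weakly active or was meant to be dead.

Use fresh resin for the controls. If your mutant went over a column previously used for wild type, suspect carryover and repeat that prep on fresh resin too.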